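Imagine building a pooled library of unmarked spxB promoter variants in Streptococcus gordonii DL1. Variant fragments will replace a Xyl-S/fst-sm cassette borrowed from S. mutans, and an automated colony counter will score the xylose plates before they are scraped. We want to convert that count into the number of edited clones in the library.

Let f be the edited fraction and s the fraction of unedited cells surviving xylose. Edited clones then make up f/[f + (1 − f)s] of the count. If f were 0.001, an s of 0.001 would give half, while an s of 1 would give one in a thousand. Here, XylR(A7T) gives about the first value of s and XylR(A7S) the second, although both select strongly in S. mutans. So use A7T, sequence the transferred cassette, and plate on 1% xylose. Obtain s from no-DNA counts with and without xylose, and subtract the expected background from your total.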